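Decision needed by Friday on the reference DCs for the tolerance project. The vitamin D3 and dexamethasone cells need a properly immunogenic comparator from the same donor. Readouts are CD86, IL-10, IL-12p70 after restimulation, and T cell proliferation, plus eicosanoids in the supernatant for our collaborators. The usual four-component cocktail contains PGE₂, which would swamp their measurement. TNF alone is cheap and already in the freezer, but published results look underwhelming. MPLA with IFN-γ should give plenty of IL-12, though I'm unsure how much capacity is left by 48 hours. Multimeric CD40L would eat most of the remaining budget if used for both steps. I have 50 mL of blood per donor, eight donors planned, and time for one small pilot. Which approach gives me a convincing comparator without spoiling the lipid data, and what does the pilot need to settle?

Use MPLA plus IFN-γ for 24 hours, and save the CD40L for small restimulation wells. That gives a strongly immunogenic comparator with no added PGE₂. TNF alone works better if you first wash out the IL-4, which opposes it, but it is still a mild stimulus and the cells could look too much like your tolerogenic ones.

On day 5 or 6, add MPLA at 1 to 2.5 µg/mL and IFN-γ at 1,000 U/mL. Give the vitamin D3 and dexamethasone cells the same stimulus, so you can show that they resist maturation. Collect supernatants for lipids, wash well, and restimulate 20,000 cells per well with CD40L for 24 hours, starting around 0.5 to 1 µg/mL depending on the product.

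The pilot mainly needs to settle timing, because most IL-12 is made in the first day and the capacity to make more is often much reduced by 48 hours. With two donors, compare both cell types at 24 and 48 hours, adding an 8 hour restimulation arm. Include wells without CD40L to reveal continuing secretion from the first stimulus. Choose the time that gives clear IL-12p70 and separates the groups on CD86 and allogeneic proliferation at 1:10 and 1:40. Expect only 1 to 3 million DCs per donor, so keep a small immature control and skip the TNF arm.

If IL-12 is poor at 24 hours, add IFN-γ to the restimulation or use the earlier harvest. If maturation itself is weak, add R848 at about 2.5 µg/mL, or replace MPLA with ultrapure LPS at 100 ng/mL.

Have your collaborators run the pilot supernatants too, alongside complete medium incubated with stimuli but no cells, since serum contributes eicosanoids. Tell them that MPLA can induce the cells' own PGE₂ and that dexamethasone suppresses COX-2, so both will shape the profile. Use one serum lot, freeze cleared supernatants promptly at −80 °C, and ask donors about recent aspirin or other NSAIDs.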